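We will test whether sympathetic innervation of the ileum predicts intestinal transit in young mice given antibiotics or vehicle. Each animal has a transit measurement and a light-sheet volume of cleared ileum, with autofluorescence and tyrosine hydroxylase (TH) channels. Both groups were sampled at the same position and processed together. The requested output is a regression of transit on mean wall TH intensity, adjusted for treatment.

The regression requires a predictor drawn from the same layers in every mouse. A simple wall outline cannot ensure this, because the outer muscle and myenteric plexus can detach with almost no sign in micrographs. Dissection damage could then create or obscure an association.

Before fitting, an analyst blinded to treatment and transit will prepare the regions as follows.

1. Build 3D surfaces from both channels and rotate them to locate exposed submucosa, resolving uncertain areas in slices.
2. Retain only wall where the myenteric and submucosal plexuses are both complete. Keep dim but intact wall, and reject segments with no intact region.
3. Remove incoming mesenteric bundles by following them from outside. They inflate the mean, but a brightness cutoff could erase plexus too.
4. Exclude lumen and mucosa, then divide summed original TH intensity within the mask by its volume.

We will recheck masks in 3D and report excluded fractions by treatment. Because these exclusions rest mainly on anatomical reasoning, we will refit with untrimmed and slightly altered masks. Any claim about fiber density will also require fiber length, since intensity partly reflects TH content per axon.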